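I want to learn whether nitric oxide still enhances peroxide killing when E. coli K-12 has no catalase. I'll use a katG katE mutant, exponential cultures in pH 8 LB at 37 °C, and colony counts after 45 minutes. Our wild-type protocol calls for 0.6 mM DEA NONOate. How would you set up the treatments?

You are removing the very thing that your protocol was tuned to inhibit. Whenever a reagent has other, conflicting effects, that can move its useful range a long way.

NO needs a high dose to shut down catalase, whereas its second sensitizing action, stopping respiration, is complete at about 0.03 mM donor. Excess NO also shields cells from peroxide, perhaps by binding iron. Copying your 0.6 mM would therefore probably hide the second pathway and persuade you that catalase explains everything.

Bring both agents down, beginning with 0.06 mM donor and 0.5 mM H2O2. Expand to 0, 0.06, 0.15 and 0.6 mM donor crossed with 0, 0.25, 0.5 and 0.75 mM H2O2. From the surviving fractions, calculate log10[S(both)/(S(donor) × S(H2O2))]. Negative values mean sensitization, and at 0.5 mM peroxide you should find them with 0.06–0.15 mM donor.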